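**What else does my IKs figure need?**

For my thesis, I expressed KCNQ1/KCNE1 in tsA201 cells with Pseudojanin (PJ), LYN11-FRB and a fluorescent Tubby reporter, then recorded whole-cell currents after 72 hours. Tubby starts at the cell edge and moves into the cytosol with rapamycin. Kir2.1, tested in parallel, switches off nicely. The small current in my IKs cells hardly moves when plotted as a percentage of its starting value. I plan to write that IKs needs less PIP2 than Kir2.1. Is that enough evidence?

**Top answer**

No, and the order could be the reverse. PJ is catalytically active from the time it is made. Together with its anchor, it can wipe out most IKs before rapamycin while sparing Kir2.1. Your percentage plot would conceal that. Tubby cannot settle the matter, because it can remain membrane-bound when IKs is already suppressed.

Some groups do recruit phosphatases successfully with KCNQ channels, so test this explanation as follows.

1. Set up each channel with no extra constructs, with inactive PJ and anchor, with PJ and anchor, and with PJ alone. To identify the lipid involved, also pair the anchor with each single-activity variant. The 5-phosphatase targets PIP2, and the 4-phosphatase targets PI4P.
2. Pick cells by their fluorescence. Tiny currents belong in the dataset, since excluding them would erase the effect.
3. Collect 10–25 cells per condition, all without rapamycin and at the same delay after break-in, say two minutes.
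4. Express end-of-pulse and peak tail amplitudes per picofarad. For each voltage, find **basal inhibition = 1 − (mean test density / mean inactive-PJ density)**. This is the panel your figure most needs.
5. Check inactive PJ and PJ alone against the channel-only group. The difference between PJ with and without anchor estimates the anchor's share.
6. For a channel with a normal baseline, go on to rapamycin and judge its after/before ratios against time-matched inactive controls. For one with a lowered baseline, state the loss and explain that the drug response concerns only what survived.
7. If you still want an acute IKs response, consider a voltage-sensitive phosphatase. Reducing PJ expression or recording earlier might preserve current, but verify that with step 4.

Also quantify surface and total channel protein, including an export blocker as a positive control, to learn whether the channels are missing or merely closed. Word the conclusion cautiously, because currents only imply basal lipid depletion and do not directly measure PIP2 affinity.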